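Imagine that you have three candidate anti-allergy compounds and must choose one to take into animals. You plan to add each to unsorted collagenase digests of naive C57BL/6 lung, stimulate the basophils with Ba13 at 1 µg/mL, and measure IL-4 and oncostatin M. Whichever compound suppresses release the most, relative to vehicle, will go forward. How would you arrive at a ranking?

Ba13 in a lung digest is what should catch your eye. At that dose it leaves release at control levels, so your compounds would have nothing to suppress. The same concentration of MAR-1 induces both your cytokines, and LIF as well. Labs don't all agree here, so try both antibodies beside their isotypes on one digest as you set up. Collect at 3 hours, when background is lower than at 24, and rank your compounds by how much they reduce the response to 1 µg/mL MAR-1 above isotype.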